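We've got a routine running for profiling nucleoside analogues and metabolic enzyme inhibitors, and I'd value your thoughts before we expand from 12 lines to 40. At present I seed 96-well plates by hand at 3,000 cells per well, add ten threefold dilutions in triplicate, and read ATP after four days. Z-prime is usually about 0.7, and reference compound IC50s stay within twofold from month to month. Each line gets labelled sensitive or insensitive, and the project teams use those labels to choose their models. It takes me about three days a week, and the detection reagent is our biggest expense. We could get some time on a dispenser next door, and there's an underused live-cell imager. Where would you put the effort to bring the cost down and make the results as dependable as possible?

I'd put the effort into replacing ATP with nuclear counts on the imager, corrected for growth rate. Your precision is already good, but slow lines can look insensitive simply because they divide less in four days. Your compounds can also change ATP per cell, since nucleoside analogues often enlarge arrested cells and metabolic inhibitors can deplete it.

- Count nuclei after endpoint staining with about 1 µg/mL Hoechst and a dead-cell dye, which costs very little. Check the imager has the right channels, and avoid relying on confluence.
- Add a day-zero plate and calculate GR50 and GRmax. Give teams these values and doubling times alongside the labels, with an intermediate category.
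- Set density and duration per line so controls double at least twice without crowding. If you profile methylthioadenosine phosphorylase (MTAP) inhibitors, some lines respond much later. Label MTAP-expressing lines with flat curves unresolved until they've had at least 12 days with 20 µM methylthioadenosine, refeeding every 48 hours and splitting as needed.
- Use the dispenser to move to 384 wells, starting around 500 to 1,000 cells in 50 µL. Duplicates on two separate days are worth more than triplicates on one.
- Hold the serum lot constant and recheck key calls in dialysed serum, because nucleosides can mask activity. Test for mycoplasma, which can degrade nucleoside analogues.

Before expanding, run both readouts on your existing 12 lines and tell the teams if any labels change. For suspension or clumpy lines, or if imaging disappoints, ATP in 384 wells still cuts reagent use about fourfold.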